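When is a washed sample really clean? Marine algae grown with selenite still carry some on their surfaces after a saline rinse, and the analyst counts it as internal. Adding phosphate removes more, probably by competing for surface sites. Whatever a wash fails to dislodge is credited to the structure recovered, so the wash has to suit the unwanted material.

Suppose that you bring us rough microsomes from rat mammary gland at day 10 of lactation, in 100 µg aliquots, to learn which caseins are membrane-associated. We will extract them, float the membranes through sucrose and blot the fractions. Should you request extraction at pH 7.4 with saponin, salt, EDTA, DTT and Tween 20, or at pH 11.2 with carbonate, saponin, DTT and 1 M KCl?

Your blot, like the algal extract, will count everything that survives the wash. The unwanted material here is the aggregated casein filling the vesicles, and carbonate, like saline, removes it incompletely. Even with those additives, it leaves some β-casein and soluble protein disulfide isomerase (PDI), possibly aggregated or trapped. Part of that residue floats, so you could wrongly call β-casein membrane-associated. The remedy differs from the algal one, because you need to open a compartment and disperse its contents.

Request the neutral buffer, which dissociates casein micelles and, on qualitative evidence from rat, extracts more completely. We use 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% Tween 20 and 0.1% saponin for 30 minutes at 4°C, before pelleting, washing and floating the membranes. Check that essentially all PDI reaches the supernatant. Expect β-casein to disappear from the gradient while some αs1-casein still floats.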